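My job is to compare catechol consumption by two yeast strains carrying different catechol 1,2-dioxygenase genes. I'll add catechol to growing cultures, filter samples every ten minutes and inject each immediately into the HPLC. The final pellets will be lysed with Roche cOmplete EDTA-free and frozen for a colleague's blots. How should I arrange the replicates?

There's a preservation step in a study of activity, and such steps can quietly shrink a result. Carotenoid esters queued in a cold autosampler can read low, probably through crystallisation. With this kind of enzyme, freezing can erase activity and the cocktail, inexplicably, can nearly do so. Lysate assays need fresh, inhibitor-free material to avoid condemning good genes.

That requires the enzyme to meet the treatment before doing its work, however. Mine works inside living cells, and the measurements are finished before any tablet or freezer is involved.

I'll keep the protocol, run both strains side by side from independent cultures on three days, and compare consumption rates per unit biomass.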